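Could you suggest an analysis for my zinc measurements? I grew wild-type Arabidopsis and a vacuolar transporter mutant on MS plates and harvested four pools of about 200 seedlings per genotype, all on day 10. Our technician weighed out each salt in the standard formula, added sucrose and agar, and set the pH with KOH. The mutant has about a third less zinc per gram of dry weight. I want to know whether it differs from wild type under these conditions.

You can compare the genotypes directly. Extra controls become necessary with commercial MS premixes, which can contain citrate, a chelator that can lower seedling iron and create zinc differences between genotypes. Your technician built the standard formula from separate salts, and none of the additions supplies citrate, so that concern does not apply.

Treat each pool as one replicate and run Welch's t-test on the log zinc concentrations. Back-transform the mean difference and its 95% confidence interval to obtain the mutant-to-wild-type ratio. Report that with your recipe and harvest age.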